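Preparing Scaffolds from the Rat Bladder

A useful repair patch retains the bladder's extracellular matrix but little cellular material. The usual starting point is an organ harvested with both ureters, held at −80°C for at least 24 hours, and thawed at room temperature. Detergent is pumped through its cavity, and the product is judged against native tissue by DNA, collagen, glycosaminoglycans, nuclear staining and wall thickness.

Success depends chiefly on free drainage. An intact bladder emptying through its urethra distends, which thins the wall and costs roughly half the collagen and most of the glycosaminoglycans. It also retains two to three times as much DNA as an open one. Longer detergent treatment compensates poorly and strips further matrix.

1. Excise the apex to form an outlet.
2. Attach both ureters to the pump using 26-gauge needles.
3. Establish a flow of 3 ml/min, enlarging the outlet if pooling occurs.
4. Deliver 1% Triton X-100 (6 hours), deionized water (1 hour), and 1% sodium dodecyl sulfate (2 hours).
5. Finish with deionized water (24 hours).

The customary DNA limit of 50 ng/mg refers to dry tissue. Divide wet-weight values by (1 − water fraction), which multiplies them fivefold at 80% water. Even a well-drained scaffold may need nuclease treatment.

These settings rest on limited evidence at one flow rate and should be verified in a pilot. Larger bladders and controlled low-pressure or cyclic filling require separate validation.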